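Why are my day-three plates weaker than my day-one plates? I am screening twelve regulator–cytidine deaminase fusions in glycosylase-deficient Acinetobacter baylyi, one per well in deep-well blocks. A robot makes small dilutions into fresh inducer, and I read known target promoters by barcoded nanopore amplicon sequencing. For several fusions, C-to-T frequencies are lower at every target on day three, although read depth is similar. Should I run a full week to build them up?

A week could make it worse. Although each edit is inherited, its share of a well can peak around 24 hours and then shrink. The probable cause is that mutation-laden cells divide more slowly, which pulls all their targets down together even when the fusion works.

Repeat with samples at 12, 18, 24, 36 and 48 hours, keeping cells from each. Plot the most edited base of several strong and weak promoters, and harvest each fusion at its own maximum. Check this separately for each regulator, because the timing need not be shared.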